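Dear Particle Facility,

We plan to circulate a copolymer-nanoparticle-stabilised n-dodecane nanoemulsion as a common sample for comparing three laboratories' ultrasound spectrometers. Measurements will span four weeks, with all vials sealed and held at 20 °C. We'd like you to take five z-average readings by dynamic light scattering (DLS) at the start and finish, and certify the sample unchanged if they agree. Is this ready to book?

Dear colleagues,

Your certificate would describe an entire distribution on the strength of its average. Repeating an average makes it more precise, but cannot tell you whether the spread around it has altered.

For reasons not yet understood, these emulsions can coarsen over a month while returning practically the same z-average. Sound attenuation depends on droplet size, so you might blame a spectrometer for a difference caused by sample age.

Please amend the booking, as agreement between z-averages won't justify the word "unchanged". We propose analytical centrifugation, which resolves droplets by their creaming speeds, on fresh and weekly replicates (1% v/v, 2 mm cells, 500 to 4000 rpm in steps). We'll report volume-weighted distributions, highlighting width and any second population, and check whether DLS polydispersity rises too. Compare spectrometers only across dates whose distributions agree within replicate scatter.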